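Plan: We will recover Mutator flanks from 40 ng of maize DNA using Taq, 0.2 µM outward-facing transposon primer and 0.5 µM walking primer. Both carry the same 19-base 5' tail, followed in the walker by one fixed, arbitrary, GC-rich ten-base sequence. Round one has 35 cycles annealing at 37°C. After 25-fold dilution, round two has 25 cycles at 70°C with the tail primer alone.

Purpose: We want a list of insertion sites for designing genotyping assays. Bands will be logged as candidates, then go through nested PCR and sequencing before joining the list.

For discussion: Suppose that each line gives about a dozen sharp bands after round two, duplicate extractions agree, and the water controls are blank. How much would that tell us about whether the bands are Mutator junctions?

The tail primer will amplify any molecule with our tail at both ends, and the walker can put it there without help from the transposon primer. At 37°C, a GC-rich ten-base sequence should anneal at many places in the maize genome, especially with mismatches tolerated. Wherever two sites face each other within a few kilobases, 35 cycles can build a product with the walker at each end. We would effectively be running a random amplified polymorphic DNA reaction alongside the walk, and round two cannot tell the products apart.

The 70°C annealing does not rescue specificity, because by then both kinds of product match the tail perfectly. Dilution reduces both equally. We might hope that walker products would fold into panhandles and be suppressed, but that mainly affects short molecules, and real junctions also have complementary tails. The extra ten paired bases may handicap the walker products somewhat, though hardly enough to rely on.

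Blank water controls argue against reagent contamination and primer artefacts that need no template. Agreement between extractions argues against sporadic priming and a bad preparation. Neither addresses a fixed primer finding the same sites in the same genome, which should give sharp, repeatable bands. A dozen is plausible for either Mutator junctions or an arbitrary fingerprint. Even differences between lines would settle little, since maize lines differ abundantly at ordinary sites.

So that gel would tell us very little about whether the bands are junctions. We can be confident of that, although we cannot predict the fraction that are real. Our list is protected by the later steps, since a true junction will read through the Mutator end beyond the nested primer and into flanking DNA. The main risk is spending that effort on background.

We should treat the bands as unassigned and take a walker-only reaction for each line through both rounds, running it beside the complete reaction. Bands that need the transposon primer then go first into nested PCR and sequencing.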